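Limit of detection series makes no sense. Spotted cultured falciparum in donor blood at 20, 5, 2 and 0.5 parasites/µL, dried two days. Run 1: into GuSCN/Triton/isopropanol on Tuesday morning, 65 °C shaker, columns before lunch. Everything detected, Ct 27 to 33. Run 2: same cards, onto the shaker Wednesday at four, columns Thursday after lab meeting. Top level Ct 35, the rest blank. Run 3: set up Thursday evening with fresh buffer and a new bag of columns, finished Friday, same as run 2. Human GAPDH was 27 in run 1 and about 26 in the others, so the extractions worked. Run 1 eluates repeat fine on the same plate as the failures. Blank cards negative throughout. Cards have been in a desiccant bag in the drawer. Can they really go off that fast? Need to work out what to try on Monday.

The cards are probably fine. The likely cause is overnight lysis, which both failures had and run 1 didn't. Long heating in guanidine can make scarce falciparum DNA undetectable while human DNA recovery improves, so good GAPDH doesn't show that the parasite extraction worked. Why this happens, and how soon, is uncertain.

On Monday, extract matched 20 and 2 parasites/µL punches in triplicate for one hour and overnight at 65 °C, using the same buffer and columns. Cap tightly, since losing isopropanol also hurts recovery. Compare parasite Cts in duplicate alongside run 1 eluate. If you use RT-qPCR, run with and without reverse transcriptase, as RNA may be lost too.

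If the short lysis restores detection, fix it at one hour, purify immediately, and pause only at dry punches or frozen eluates. Include a weak positive spot in every batch, and distrust the negatives if it fails. If the short lysis also fails, check the buffer's isopropanol and pH, then compare freshly made spots.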